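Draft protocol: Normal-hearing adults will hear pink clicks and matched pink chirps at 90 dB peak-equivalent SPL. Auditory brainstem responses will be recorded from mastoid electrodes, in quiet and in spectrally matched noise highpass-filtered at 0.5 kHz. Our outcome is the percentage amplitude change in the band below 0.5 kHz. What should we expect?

Comments: This design reschedules inputs, one of which is strong enough to reach another's target. Separating such inputs can reduce that target's output. With loud chirps, the cochlear base responds less, probably because its on- and off-frequency drives no longer coincide. Pink spectra worsen this without improving percentage apical gain, so their broadband benefit is below that of white, even for wave V.

That loss may well occur in your quiet recordings. It can't change your outcome, which excludes the base. Proceed as drafted.

1. Take the responses in highpass noise as the lowest band.
2. Align the click and chirp waveforms, and integrate absolute amplitude over a window suited to their latencies.
3. Calculate the percentage change from click to chirp, provisionally expecting a gain of about 40%.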